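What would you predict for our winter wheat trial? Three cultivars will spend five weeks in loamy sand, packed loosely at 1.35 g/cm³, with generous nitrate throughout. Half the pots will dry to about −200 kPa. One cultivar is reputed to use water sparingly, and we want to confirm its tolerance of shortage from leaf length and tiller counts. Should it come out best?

Many would wonder about nitrogen running short in the dry pots, but your generous supply makes that a minor concern. The harder thing to forecast is a treatment that remakes the habitat while withdrawing a resource. Performance then depends on tolerating the altered habitat too, and thrift says little about that. Your roots will face firmer soil as well as less water, so the frugal cultivar could finish last and lose its reputation unfairly.

Expect resistance to rise from about 0.3 to 1 MPa despite the loose packing. Even with ample water and nitrate, 0.75 MPa shortens wheat leaves and removes a quarter to a half of the tillers. I predict stunting, then, but in an order that may mostly reflect sensitivity to root impedance.

To find out, probe wet and dry pots with a 2 mm, 30° penetrometer, and check whether dry-pot roots are thicker, by some 10–20%. Then compare relative leaf lengths with those in well-watered sand loaded to 0.75 MPa. Until then, describe the most stunted cultivar as sensitive to soil drying, with sensitivity to water shortage unproven.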